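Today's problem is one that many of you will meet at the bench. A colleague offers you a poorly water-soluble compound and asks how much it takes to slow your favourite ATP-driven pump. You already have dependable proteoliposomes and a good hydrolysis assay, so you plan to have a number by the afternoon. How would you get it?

Make a second set of proteoliposomes from lipids like those of the pump's native membrane, and titrate the compound in both sets. Use a solvent control, then ten, a hundred and three hundred moles per mole of protein. Give both sets the same amount of lipid per protein, the same temperature and the same time with the compound.

Why give up your quick answer? Because that number may depend heavily on the membrane. MsbA hydrolyses ATP happily in either POPE/POPG or DMPC/DMPA. Yet its inhibitor G907 works at ten to one in the former and needs about three hundred to one for a substantial effect in the latter. Try only a low dose in the latter and you could dismiss a real inhibitor. Poorer entry into the bilayer is a plausible reason, though unproven.

I can't promise that your pump shows any such gap, which is why you measure it. If neither set responds, examine the compound and the assay. If a little compound works in both, carry on with your dependable preparation. If the native-like set needs far less, change over, and give your colleague the dose together with the lipid composition.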